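Dear student,

A psychologist who finds the same preference in several groups of raters naturally assumes that it is general. Women adjusting photographs of men's faces for attractiveness, for example, reliably slim them. Show them 3D models from two angles, however, and the slimming disappears. Nobody knows why. However many raters confirm the first result, they cannot test the format that they all share. Repetition vouches only for what was allowed to change.

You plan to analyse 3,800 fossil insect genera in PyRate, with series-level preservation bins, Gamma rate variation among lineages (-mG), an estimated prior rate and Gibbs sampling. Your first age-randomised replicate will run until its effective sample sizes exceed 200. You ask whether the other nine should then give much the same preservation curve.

Your stopping rule looks only inward, so it can be satisfied while much of the uncertainty goes unseen. The posterior samples are your raters, and the region that the chain happens to explore is your format. The first curve's peaks could seem firm and still move in the next replicate. I cannot tell you which way.

Gibbs sampling combined with -mG does this on some large marine datasets, probably because chains mix badly. For insects I merely suspect it, and long independent chains on identical ages would be the test. The psychologist can report both formats as real findings, whereas you would have a failed computation to replace.

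I would leave out -mG, acknowledging that this ignores lineage differences. Start all ten replicates at 10 million iterations with 10% burn-in, and overlay their curves before pooling. Then plot Gibbs against Metropolis-Hastings estimates for a subset, where they should follow the one-to-one line.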